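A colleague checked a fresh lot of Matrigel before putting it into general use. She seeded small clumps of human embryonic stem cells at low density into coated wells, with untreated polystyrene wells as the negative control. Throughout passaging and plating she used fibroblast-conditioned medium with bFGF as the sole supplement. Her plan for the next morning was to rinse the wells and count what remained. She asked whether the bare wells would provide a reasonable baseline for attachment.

Her control is suitable. Bare polystyrene stops being a useful negative control when conditioned medium is combined with sustained Y-27632. With ROCK blocked, sparsely plated human ES cells can stick to that plastic and multiply as separate cells. Her only supplement was bFGF, so ROCK was not inhibited. Conditioned medium alone leaves most of the cells unable to attach to an untreated surface.

She should finish the check as planned. Every well should receive the same gentle rinses, since forceful pipetting can remove properly attached clumps. She can then dissociate what remains, count the viable cells, and divide by the number seeded, estimated from a dissociated aliquot of the starting suspension. Subtracting the fraction retained in bare wells from the fraction retained in coated wells gives the contribution of the coating.

A few cells left on the plastic would be ordinary background. If the coated wells retain cells at the laboratory's usual level and a spare well develops compact colonies, she can release the lot for use.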